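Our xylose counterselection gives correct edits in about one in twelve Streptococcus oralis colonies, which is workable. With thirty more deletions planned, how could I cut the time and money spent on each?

I'd spend a week improving that one in twelve, then run the deletions in batches without cloning. At present you need about 35 colonies for a 95% chance of a hit, or roughly a thousand PCRs across the project. At one in two, five colonies would do.

First, patch about 50 survivors onto the cassette's antibiotic, assuming it carries a marker. If most wrong colonies are still resistant, patching before PCR removes most of your screening cost immediately. Also plate a no-DNA control and spot the cassette strain without xylose, on your usual concentration and on two and four times that. Hazy or small-colony background suggests weak induction, so use more xylose and as little glucose as growth allows. A few vigorous colonies suggest escape mutants, so start from freshly purified, xylose-sensitive clones. If you use an integrating plasmid and the wrong colonies are sensitive wild type, switch to replacing the gene with a linear cassette, which prevents that reversion.

If killing is below about 1,000-fold, sequence the cassette, including xylR, since one repressor residue can decide how well it selects in a given species. For fst-sm cassettes, XylR(A7T) is a better starting choice than XylR(A7S), which works in S. mutans but can be weak or useless in other oral streptococci. The gain in S. oralis is uncertain, so compare them at the same locus in your strain.

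Next, raise the number of true recombinants. Make fragments by overlap PCR with arms of at least 1 kb, or 2 to 3 kb where they amplify easily. Transform early exponential cells with about 1 µg/ml DNA and 100 to 250 ng/ml of the competence peptide matching your strain. Allow three to four hours of outgrowth, and vortex well before plating, because unsegregated chromosomes and chains give mixed colonies.

For production, order primers in plates with standard cassette overlaps, prepare one large stock of cassette, freeze aliquots of precompetent cells, and handle eight to twelve genes together. Spot each intermediate with and without xylose before replacement, because killing can fail at particular loci. Screen with flanking primers in 10 µl colony PCRs, restreak hits, and sequence one while freezing a spare.

You could also skip the second transformation by placing a few hundred bases of downstream flank before the cassette, creating a repeat that loops it out. Pilot that on two genes, since excision may be rarer than escape. Wherever a marked, nonpolar deletion answers the question, stop after the first step.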